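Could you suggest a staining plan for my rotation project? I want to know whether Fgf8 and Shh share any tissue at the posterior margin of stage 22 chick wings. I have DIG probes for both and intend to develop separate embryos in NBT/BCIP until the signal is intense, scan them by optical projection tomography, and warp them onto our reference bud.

Change your Fgf8 detection. After warping, intense NBT/BCIP signal from the ridge spills into mesenchyme and falsely overlaps Shh, although the genes occupy separate tissues.

Leave glutaraldehyde out of the fixative, then use peroxidase-linked anti-DIG and an Alexa Fluor 568 tyramide kit, scaling up the volumes for whole embryos. This gives tighter ridge maps at stage 24, though age may contribute to the improvement.

Touching layers still cannot be reliably distinguished after warping. Reserve some stage 22 embryos, hybridise sections through the posterior margin with both probes, and base your answer on those.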